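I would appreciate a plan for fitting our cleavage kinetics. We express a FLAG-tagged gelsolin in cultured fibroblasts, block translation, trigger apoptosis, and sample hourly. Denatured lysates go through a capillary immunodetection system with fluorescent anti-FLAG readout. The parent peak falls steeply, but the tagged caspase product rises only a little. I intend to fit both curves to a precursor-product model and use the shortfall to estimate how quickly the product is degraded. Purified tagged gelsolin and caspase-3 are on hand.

Before fitting, find out how much signal each form gives per molecule. Your model assumes that converting parent to product preserves signal, but an antibody can detect the two very unequally even with FLAG intact. A stable, poorly detected product would then look rapidly degraded. Neither a linear detector nor loading normalization prevents this. The evidence for such bias is qualitative and narrow, so test it on your instrument.

1. Prepare standards by treating purified gelsolin with caspase-3 concentrations spaced tenfold apart. Keep undigested, partly digested and extensively digested samples.

2. Measure every standard both in the capillaries and on a Coomassie gel. This is the crucial comparison. If tagged product builds up on the gel while its peak stays small, detection explains at least some of your shortfall. Antibodies to other regions provide useful additional views.

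3. Establish which band carries the tag by comparing its mass spectrometry coverage with the parent's. If the cut site is uncertain, delete about six residues around it and check that cleavage stops.

4. Dilute until both readouts are linear. For each form, calculate n = C/M from Coomassie intensity and sequence-calculated mass, then r = W/n from the peak area W at an equivalent load. Differences in dye binding make these estimates approximate.

5. Mix standards into previously denatured lysate from untransfected fibroblasts. Confirm the factors there and determine the smallest detectable amount of product. If it barely registers, switch antibodies or use targeted mass spectrometry of gel slices.

6. Validate on an independent digest. With I as peak area, 100 × (I/r)/Σ(I/r) should reproduce the stain-based molar percentages of the two tagged forms.

7. Fit the loading-normalized I/r values from your time course. If the factors agree within error, uncorrected areas will do.

Only a shortfall that survives calibration needs a biological explanation, such as product degradation or leakage from dying cells.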